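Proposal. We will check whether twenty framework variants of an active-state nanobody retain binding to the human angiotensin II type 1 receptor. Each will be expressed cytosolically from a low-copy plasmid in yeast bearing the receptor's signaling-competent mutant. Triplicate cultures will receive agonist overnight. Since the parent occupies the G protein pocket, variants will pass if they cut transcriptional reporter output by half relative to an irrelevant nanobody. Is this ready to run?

Review. The pass rule converts a binding location into a prediction about a whole cell, over a period in which the target is continually produced. Stabilizing a poorly delivered protein can enlarge its active population by more than enough to offset partial blockade.

Here, variants that still grip the receptor may put more of it on the surface and brighten the culture. Dead variants would resemble the control. Both would fail, and you could wrongly decide that the framework tolerates no changes.

Please revise before running. In yeast, this receptor's agonist response can rise about twofold with active-state nanobodies, and more than tenfold with an affinity-matured one, while basal output stays put. Chaperoning probably outweighs competition, but other pairs go the opposite way. Titrate agonist with the parent and the irrelevant control on your exact plasmid, and derive the rule from their background-subtracted ratios. If the parent enhances, pass variants with reproducibly increased maximal output and unchanged baseline, starting near twofold and adjusting for control scatter. Confirm the passing variants by an agonist-affinity shift.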